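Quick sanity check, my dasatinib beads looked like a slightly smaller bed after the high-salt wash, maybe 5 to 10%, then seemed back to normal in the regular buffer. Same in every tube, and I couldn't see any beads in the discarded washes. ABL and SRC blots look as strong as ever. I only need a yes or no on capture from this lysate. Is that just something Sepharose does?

Yes, that's normal, and your capture is fine. A Sepharose bed can shrink or pack a little more tightly in high salt, then recover in regular buffer. Lost beads wouldn't come back, and your strong ABL and SRC blots show that the resin is capturing from this lysate. Carry on as you are.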